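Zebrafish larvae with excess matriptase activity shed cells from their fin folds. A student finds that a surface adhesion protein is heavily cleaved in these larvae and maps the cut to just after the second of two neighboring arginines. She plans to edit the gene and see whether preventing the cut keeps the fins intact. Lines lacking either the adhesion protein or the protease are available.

**1. Which edit should she make?**

She should convert the second arginine, the mapped P1 residue, to glutamine and keep the first. This removes the charge while roughly preserving size. Replacing both may block little extra cutting yet cripple adhesion, causing the very shedding she hopes to prevent.

**2. The variant is abundant, reaches the membrane and dimerizes. Is it functional?**

She cannot tell yet, because a nearly inactive protein can do all three. She should raise otherwise normal homozygotes alongside wild-type fish and both null lines, comparing survival, fin histology and measured dye entry. Fish resembling the adhesion null cannot test rescue, whereas fish resembling the protease null suggest that normal cleavage is needed. Rescue must be scored before any such defects emerge.

**3. What would justify editing the other arginine?**

Substantial cleavage remaining in edited larvae with excess protease activity would justify it. She should blot those larvae beside healthy and unedited diseased ones, especially as the single-change rule comes from just one mouse protein.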